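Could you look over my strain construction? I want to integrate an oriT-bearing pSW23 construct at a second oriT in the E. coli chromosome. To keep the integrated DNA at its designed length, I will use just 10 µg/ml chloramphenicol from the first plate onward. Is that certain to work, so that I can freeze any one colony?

No. These integrants acquire the host element IS10, which adds 1.3 kb upstream of cat, and most carry it even at your dose. Expect only about a third to be free of it. Stay at 10 µg/ml nonetheless, because 40 µg/ml would leave you essentially none.

Pick about a dozen colonies and run PCR across the cat promoter, with the starting plasmid as a size reference. Set aside any that give a product 1.3 kb too long, and freeze an integrant that gives only the normal band.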